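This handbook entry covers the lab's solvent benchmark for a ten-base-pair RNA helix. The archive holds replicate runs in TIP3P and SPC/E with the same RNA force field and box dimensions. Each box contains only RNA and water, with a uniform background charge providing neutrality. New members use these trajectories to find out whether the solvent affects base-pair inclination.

Most people would first compare mean inclinations directly, and here that is right.

1. Confirm the box contents. Exchanging ion parameters matters when each water has its own set, because SPC/E's potassium binds RNA more and can increase inclination. These boxes contain no ions, so proceed normally.
2. Average each run over the middle six pairs, because the ends fray.
3. Compare the difference between solvents with the replicate spread, because sampling alone produces small gaps.
4. Assign any clear difference to water, because nothing else was varied.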